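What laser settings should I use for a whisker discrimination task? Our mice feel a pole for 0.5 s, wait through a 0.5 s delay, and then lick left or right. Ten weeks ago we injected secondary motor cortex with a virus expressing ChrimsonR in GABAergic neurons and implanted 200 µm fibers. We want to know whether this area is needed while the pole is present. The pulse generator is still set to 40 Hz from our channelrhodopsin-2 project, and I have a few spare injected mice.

Start at 10 Hz, with 2 ms pulses of 635 nm light and 2 mW at the patch cable tip. Cortex can stay suppressed far longer than opsin and GABA-A decay times suggest. At 40 Hz, inhibition may continue into your delay, so a memory deficit would look like a sensory one. Tapering the light addresses rebound, but may not cure this.

The evidence for these settings is thin, so check them in your spare mice while they are awake. Use an optrode with the fiber ending 200–300 µm above the electrode tip. Record 4 s of baseline, a 0.5 s train and several seconds of recovery, about 20 times each at 5, 10, 20 and 40 Hz. For suppressed units, calculate suppression as 1 − (train firing rate / baseline firing rate).

Keep the lowest frequency that gives nearly complete suppression, provided recovery takes only a small part of the delay. Go slower if inhibition lingers and faster if spikes return between pulses. Recalibrate for any other region, since the superior colliculus can need 20 Hz.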